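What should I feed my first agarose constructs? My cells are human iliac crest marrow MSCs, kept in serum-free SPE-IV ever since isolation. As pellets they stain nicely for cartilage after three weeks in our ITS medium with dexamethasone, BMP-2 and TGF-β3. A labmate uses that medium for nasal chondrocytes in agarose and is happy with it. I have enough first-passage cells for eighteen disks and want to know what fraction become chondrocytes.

Most people would drop the expansion medium and carry on with the pellet formula, but that can leave your MSCs dying in agarose within about ten days. Neither your pellets nor your labmate's chondrocytes would reveal the risk, as both do well on that formula.

Make SPE-IV 5% of the final induction medium, from casting through harvest. At that level it supports survival and the cells still differentiate. Nobody knows which component is responsible, so don't count on ITS+ with albumin as a substitute.

Cast 100 µL disks of 2% low-melting agarose at 9 million cells/mL. Feed on each of the first three days and at two- to four-day intervals afterward. Support for the supplement comes from a single lab, so spend a few disks on live/dead staining near day 10, using undigested gels grown with and without it.

For your fraction, release the cells with agarase at three weeks and measure intracellular procollagen IIB by flow cytometry. Include a fixable viability dye, since about half the released cells may be dead.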